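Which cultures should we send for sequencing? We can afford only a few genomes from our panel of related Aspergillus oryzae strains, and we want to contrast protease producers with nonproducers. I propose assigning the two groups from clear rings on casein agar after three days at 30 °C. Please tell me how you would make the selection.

Before assigning groups, follow the 3 days at 30 °C with 7 days at 4 °C for every plate, marking colony edges at the transfer. A. oryzae overgrows its halo in the incubator, so you could pay to sequence a "nonproducer" that makes protease. The hold gives readable halos, though its superiority to earlier scoring or other durations is unproven.

Use nitrate-free 1% skim milk agar to catch weak activity, and include a known producer. Some weak strains may still look negative, so submit DNA only after supernatant assays confirm both groups.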